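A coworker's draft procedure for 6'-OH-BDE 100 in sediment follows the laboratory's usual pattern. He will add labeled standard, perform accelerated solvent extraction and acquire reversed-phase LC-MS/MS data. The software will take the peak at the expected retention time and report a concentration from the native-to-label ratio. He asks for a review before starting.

Most analysts would start as he does, integrating the expected peak and dismissing any neighbor as interference. For this congener in sediment, that discards signal associated with both the native compound and the label, because each gives a second, slightly earlier peak. Accelerated solvent extraction enhances it, an observation drawn from one laboratory's routine work and not from a controlled comparison.

The draft should use each injection's labeled channel to place both peaks, since matrix can shift retention. It should then divide the combined native area by the combined labeled area, for calibration solutions as well as extracts. This is a usable default, though its superiority to parent-only integration is unproven. He should monitor confirmation transitions too, and call detections of the earlier peak alone tentative, as an unrelated isomer can match it.

The draft also trusts the label to guarantee accuracy, whereas relative recovery runs at about half even with summing. My recommendation is to proceed with two changes: sum the pair in each channel, and report recovery from blank sediment spiked before extraction.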